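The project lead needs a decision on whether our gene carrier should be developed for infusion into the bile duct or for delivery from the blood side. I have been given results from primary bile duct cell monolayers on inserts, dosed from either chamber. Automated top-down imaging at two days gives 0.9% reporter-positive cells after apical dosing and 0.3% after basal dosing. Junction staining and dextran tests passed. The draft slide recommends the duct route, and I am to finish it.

Before comparing routes, I need to see every positive cell in cross-section and establish whether it belongs to the monolayer. Unpolarized cells can lie on top without disturbing either barrier test. An apical dose reaches them first, while the sheet shields them from a basal dose, so they alone could create the threefold advantage.

I will stain nuclei, ZO-1 and cell borders in both arms, mount with spacers, and image preselected fields through their full height in confocal steps no larger than 1 µm. Using XZ and YZ views, I will separate cells that share the apical junctions from cells that have monolayer beneath them. The slide should compare 100 × integrated positives / all integrated cells, with overlying and doubtful cells shown alongside.

I could also wrongly reject the duct route if cells took up the carrier in the sheet and were then pushed out. More surface cells than on undosed inserts, positives embedded at earlier times, and positives in apical rinses would point that way. The recommendation waits until I have looked.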